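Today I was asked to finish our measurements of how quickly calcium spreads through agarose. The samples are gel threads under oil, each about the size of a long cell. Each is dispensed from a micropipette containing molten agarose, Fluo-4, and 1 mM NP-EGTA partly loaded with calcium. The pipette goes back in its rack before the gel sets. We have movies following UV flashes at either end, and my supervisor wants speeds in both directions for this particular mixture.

Pipette loading gives known concentrations, but it can distort spread when the pipette stays connected to a cell, washing out native buffers and probably drawing calcium into a constantly renewed pool of cage. In that case I would switch to AM esters and intact cells.

Our pipette, though, is gone before the flash. Nothing replenishes the chelator, and the threads have no cytoplasm to lose. The cage's buffering simply belongs to the mixture we are characterizing. I'll keep the preparation, normalize the movies to their preflash baselines, and fit distance against half-rise time each way.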